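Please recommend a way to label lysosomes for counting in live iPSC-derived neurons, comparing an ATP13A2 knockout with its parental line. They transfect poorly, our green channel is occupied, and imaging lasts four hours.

I'd use SiR-lysosome, a far-red probe that binds active cathepsin D and needs no transfection. Start with 0.5 µM for an hour in conditioned medium, and keep about 100 nM present during imaging if the signal fades. Leave out verapamil, which blocks neuronal calcium channels.

The catch is that ATP13A2 loss can impair both acidification and cathepsin D activity, so fewer spots could simply mean weaker labeling. Check the result with fixable Alexa Fluor 568 or 647 dextran (10 kDa), loaded at 50 to 100 µg/mL overnight and chased for at least four hours. Its fluorescence is insensitive to pH, although loading depends on endocytosis. If the two disagree, LAMP1 staining of fixed sister wells will help separate number from function.

Lentiviral LAMP1-HaloTag with a far-red ligand is better for repeated experiments, provided expression is low, but also marks late endosomes. LysoTracker Deep Red at 50 nM suits quick snapshots, though its pH dependence makes it a poor choice here.

Image at 37°C, ideally on a spinning disk, taking a low-power stack every 10 to 15 minutes. Count per soma and per neurite length, blinded, across three differentiations. Record size and total labeled area too, because swollen, clustered lysosomes merge and get undercounted.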